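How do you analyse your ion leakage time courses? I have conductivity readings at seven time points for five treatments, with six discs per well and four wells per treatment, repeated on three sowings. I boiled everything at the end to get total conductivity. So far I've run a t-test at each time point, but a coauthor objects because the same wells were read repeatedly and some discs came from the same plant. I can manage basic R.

I'd use a mixed model, because your coauthor is right that the readings aren't independent. First express each reading as a percentage of that well's boiled total, subtracting the water blank from both, and plot every well's curve by sowing.

If the question is which treatments cause more leakage overall, the simplest route is one area under the curve per well, which removes the repeated measures. Calculate it with pracma::trapz, load lmerTest and emmeans, and fit `m <- lmer(auc ~ treatment + sowing + (1|sowing:treatment), data = wells)`. The random term judges treatments by their consistency across sowings. Then `emmeans(m, pairwise ~ treatment)` gives Tukey-adjusted comparisons.

If timing matters, keep all the readings and fit `m <- lmer(leak ~ treatment*time + sowing + (1|sowing:treatment) + (1|sowing:treatment:time) + (1|well), data = d)`. Make time and sowing factors, and give all 60 wells unique IDs. The interaction tests whether the curves differ in shape, and `emmeans(m, pairwise ~ treatment | time)` shows when, though it only adjusts within each time point. Log-transform if the residuals fan out. If neighbouring residuals remain correlated, use nlme with corCAR1 on numeric time.

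How you handle plants depends on how you filled the wells. If each well came from one plant and plants supplied several wells, add `(1|plant)`, again with unique IDs. If discs were pooled across plants, or you have no record, average the four wells for each treatment and sowing and fit `lm(auc ~ treatment + sowing)` to those 15 values. That is also a sound fallback if the mixed model won't fit.

For the paper, I'd show mean curves with the three sowing means as points, and report the area differences with confidence intervals.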